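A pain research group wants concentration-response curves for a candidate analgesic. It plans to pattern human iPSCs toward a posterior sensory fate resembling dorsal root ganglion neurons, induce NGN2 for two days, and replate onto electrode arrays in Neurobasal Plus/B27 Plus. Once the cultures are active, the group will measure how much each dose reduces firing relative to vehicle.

**1. When does giving Plus at replating undermine an NGN2 experiment?**

It does so when the neurons are supposed to represent forebrain. Early exposure moves them toward a posterior identity in spite of patterning, and continued firing hides the change. Those cultures need a week in standard Neurobasal with retinoid-free B27 before they receive Plus.

**2. Which feature of this project decides whether that wait is needed?**

The intended cell type decides it. These sensory neurons are meant to be posterior, and they express their proper markers in Plus given from the start. The wait exists to preserve a forebrain profile, which this group neither creates nor wants.

**3. How should the group run the assay?**

It should keep its protocol, including routine staining for sensory markers such as BRN3A and peripherin. It can record each well's baseline, add compound or vehicle, and plot the vehicle-adjusted change in firing against concentration. The cells should go into Neurobasal Plus/B27 Plus as soon as they are replated.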